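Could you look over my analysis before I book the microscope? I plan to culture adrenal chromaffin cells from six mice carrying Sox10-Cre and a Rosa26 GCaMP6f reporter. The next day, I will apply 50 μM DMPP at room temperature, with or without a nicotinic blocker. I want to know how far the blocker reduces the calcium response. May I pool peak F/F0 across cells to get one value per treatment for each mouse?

Yes, pool them. Pooling becomes risky when TH-Cre drives this reporter, because labeling is patchy and barely fluorescent chromaffin cells give DMPP ratios seven to eight times smaller than bright ones, despite similar timing. Those cells need their indicator level checked before anyone calls their calcium response small.

Your driver is Sox10-Cre, which labels essentially every chromaffin cell and gives consistently large responses, around fifteen times baseline. Subtract cell-free background, divide each peak by that cell's resting fluorescence, average by mouse and treatment, and compare the paired means.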